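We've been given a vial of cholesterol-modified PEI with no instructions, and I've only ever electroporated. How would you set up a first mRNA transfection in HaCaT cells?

I'd run a small polymer:mRNA ratio screen with GFP or luciferase mRNA, since the best ratio depends on the PEI size and cholesterol content. Ask the donor for the concentration and solvent. If it's a powder, try 1 mg/mL in nuclease-free water near pH 7, with gentle warming or sonication.

- Seed about 60,000 to 80,000 cells per well in a 24-well plate for 60 to 70% confluence the next day. Dense, differentiating HaCaTs transfect poorly.
- Use 250 and 500 ng mRNA per well at polymer:RNA mass ratios of 1, 2, 4, 8 and 16.
- Dilute each component in 25 µL of 20 mM HEPES, pH 7.4, combine quickly and leave for 15 minutes at room temperature.
- Add dropwise to cells in 450 µL Opti-MEM, then change to complete medium after 4 hours.
- Read expression and viability at 18 to 24 hours, alongside untreated cells and a positive control such as MessengerMAX or your usual electroporation.

Choose a ratio that gives good expression and viability. With lipid-modified PEI, low ratios can be the brightest yet most toxic, probably because aggregates settle onto cells, so check size by DLS if available. If they aggregate, raise the ratio, or remix at pH 5.4 and see whether size and toxicity fall. Otherwise, if cells round up, reduce the dose or keep serum present. If only the positive control works, check RNA binding on an agarose gel and raise the ratio if free RNA remains.

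Use modified-uridine mRNA if possible, because HaCaTs mount an innate response that can suppress translation and resemble polymer toxicity.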